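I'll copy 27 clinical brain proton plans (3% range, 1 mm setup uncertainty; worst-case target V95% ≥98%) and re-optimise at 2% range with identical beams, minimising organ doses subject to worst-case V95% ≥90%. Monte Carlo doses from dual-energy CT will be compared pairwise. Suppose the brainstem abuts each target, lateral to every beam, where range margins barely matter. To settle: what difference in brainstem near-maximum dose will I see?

The dose can be followed from the plan specification to the reported brainstem value. Reducing range uncertainty from 3% to 2% trims the margin along each beam by about 1 mm at 10 cm depth. With the brainstem lateral to every beam and setup uncertainty unchanged, that alone should barely alter its near-maximum dose.

At optimisation, however, a second change enters. Worst-case V95% may now fall from 98% to 90%, so the target volume allowed below 95% of prescription grows from 2% to 10%. An optimiser told to minimise organ doses will spend that allowance where target and organ conflict, which includes the brainstem interface. It will turn down the adjacent spots and pull the lateral dose edge into the target.

The allowance is large enough to matter. For an illustrative 50 cm³ target, the extra 8% is 4 cm³, equivalent to a layer 4 mm thick over a 10 cm² interface. Lateral penumbras fall by roughly 5–10% of prescription per millimetre at their steepest, so even a retreat of 1–2 mm can remove several gray. The gain would be smaller if other organs consumed the allowance or the brainstem objective penalised only mean dose.

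Monte Carlo calculation then adds scattered dose that partly fills in the spared region, but it will not erase the retreat. Using the same dual-energy CT and dose engine for both plans largely cancels calculation bias, while preserving the difference in coverage.

Brainstem near-maximum dose should therefore be lower in the re-optimised plans, roughly by a few gray and varying between patients. That reduction will come almost entirely from relaxed target coverage and cannot be credited to reduced range uncertainty. To isolate the range effect, both the 3% and 2% plans should be re-optimised with identical objectives and the same coverage requirement. That comparison should show a difference close to zero.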